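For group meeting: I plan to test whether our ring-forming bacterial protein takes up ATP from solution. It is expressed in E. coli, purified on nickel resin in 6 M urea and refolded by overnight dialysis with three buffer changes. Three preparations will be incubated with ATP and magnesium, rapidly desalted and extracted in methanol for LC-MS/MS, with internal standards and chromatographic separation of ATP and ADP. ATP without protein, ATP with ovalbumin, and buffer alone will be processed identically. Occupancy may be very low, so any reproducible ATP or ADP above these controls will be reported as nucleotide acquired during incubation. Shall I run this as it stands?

Your controls cover free ATP passing through the desalting column, generic carryover with protein, and reagent background. Chromatographic separation also stops ATP fragmentation in the source from being read as ADP. None of the controls contains your protein, however, so the interpretation depends on it arriving free of nucleotide.

At first that seems safe, given urea, column washes and three dialysis changes, which at a hundredfold each could dilute free nucleotide a millionfold. But the protein was made in cytoplasm containing millimolar ATP, and that dilution applies only to what is released. Some oligomeric rings remain partly assembled in 6 M urea, and a small resistant fraction could shelter nucleotide between subunits. As the urea falls during dialysis, any remaining nucleotide can also rebind and clear much more slowly.

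Now compare that with your sensitivity. A nanomole of subunit, about 20 micrograms for a 20 kDa protein, carries a picomole of nucleotide at just 0.1% occupancy. LC-MS/MS can often detect tens of femtomoles. Purification could thus empty 99.9% of the sites and still leave a clear signal when methanol releases the remainder. It would probably recur in all three preparations and exceed every control, while being far too small to notice by UV absorbance. I can't say that your protein does retain nucleotide, but I am sure this design cannot distinguish that from the very low uptake you intend to accept.

I would change it before running. Incubate with ATP labelled with carbon-13 or nitrogen-15 in the adenosine, so that its ADP keeps the label, choosing a mass distinct from your internal standards. Also process an aliquot of each preparation with magnesium but no added ATP, to show what came through purification. Report only labelled ATP or ADP above your controls as acquired during incubation.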